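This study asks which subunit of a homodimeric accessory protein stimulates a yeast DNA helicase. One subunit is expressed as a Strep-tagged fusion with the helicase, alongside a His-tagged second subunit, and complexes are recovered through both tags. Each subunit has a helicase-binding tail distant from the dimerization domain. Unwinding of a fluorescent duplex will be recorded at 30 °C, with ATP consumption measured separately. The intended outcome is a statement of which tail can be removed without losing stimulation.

Eligibility for the primary comparison will depend on each complex remaining intact during the assay. Tail contacts with the helicase may stabilize the assembly, so truncating the fused subunit could release its companion after purification. The resulting wild-type homodimers might stimulate helicases in trans, making an essential tail appear expendable.

1. We will prepare the full-length complex, both single truncations and the double truncation. Helicase alone and mixtures of unfused components will serve as references.
2. Nickel chromatography will come second, and its early and late fractions will be examined by electrophoresis. Late enrichment of the His-tagged subunit will flag reassortment. Only early fractions with balanced subunits will proceed.
3. Samples will be gel-filtered at 4 °C and used promptly. This precaution will not count as evidence of stability.
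4. Each construct will be held at 30 °C in unwinding buffer for the assay duration, then analyzed at that temperature by size exclusion with multiangle light scattering, as near assay concentration as detection permits. Passing requires one species of the predicted mass, without free accessory dimer or assemblies near twice that mass. No mutant will pass on elution position or on the behavior of wild type.
5. Nucleotide binding, ATP turnover and unwinding will be compared with the references. Discordant readouts, or resemblance to the unfused wild-type mixture, will prompt further investigation.
6. For passing constructs, retained stimulation will be calculated from rates as (single truncation − double truncation)/(full length − double truncation). A value near one will indicate that the remaining tail suffices. The single truncations will be compared directly only if both pass without subunit exchange. Failing preparations will be described as mixtures, and neither high nor low activity will be used to assign function.

Dissociation alone would not demonstrate masking, whose extent is unknown for this helicase. If any construct fails, we will add graded amounts of wild-type accessory dimer to the double truncation and look for restored unwinding.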